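Glance at two bacterial genomes with hardly any reported differences, and you might declare them nearly identical. But the comparison program SKA2 discards short sequences seen fewer than five times. With modest sequencing depth, many real sequences are that scarce, and most true differences can disappear with the errors.

Any filter designed around well-behaved positives will remove the real cases that don't resemble them, and you can't discover this by inspecting the survivors.

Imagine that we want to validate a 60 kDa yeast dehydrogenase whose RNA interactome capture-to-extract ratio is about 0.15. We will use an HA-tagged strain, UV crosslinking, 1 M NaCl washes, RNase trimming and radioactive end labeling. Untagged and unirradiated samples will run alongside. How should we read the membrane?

If we accept label only near 60 kDa, we too discard candidates unexamined, and the losses fall on atypical molecules. Our size window is the count threshold, and a rare form of the enzyme with different mobility is the scarce but real sequence. Should that form account for the weak capture, we would credit its binding to some other protein. The evidence for such forms is slender, but looking is cheap.

So image every lane from top to bottom, and probe that very membrane for HA, with long exposures included. Pair each radioactive band with any HA species at its position, and normalize it to that species' own unsaturated signal.

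Widening the window isn't sufficient, however, because extracts can manufacture new species, and these appear without UV too. Especially below 60 kDa, ask whether the band grows as lysate stands, weakens with protease inhibitors or vanishes when you tag the other end. Claim a binding subpopulation only with cleavage excluded, and remember that an unlabeled main band may simply hold RNA that labels inefficiently.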